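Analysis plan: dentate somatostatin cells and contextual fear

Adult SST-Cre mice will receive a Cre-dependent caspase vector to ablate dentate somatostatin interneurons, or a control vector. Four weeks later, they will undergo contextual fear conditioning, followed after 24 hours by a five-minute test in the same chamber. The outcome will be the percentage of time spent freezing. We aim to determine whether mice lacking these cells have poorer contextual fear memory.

We considered whether the test omits a condition present during learning. That concern applies when hippocampal somatostatin cells are temporarily silenced during shocks, which leaves mice with a fear association that emerges upon repeated silencing. Because results are inconsistent across laboratories, such designs call for their own off-on-off checks in trained and novel contexts. Here, ablation precedes training and is permanent. The cells are equally absent on both days, and there is no manipulation to reinstate, so the standard comparison is appropriate.

1. We will randomize mice to vector within litter and sex, and fix the sample size beforehand from the smallest difference of interest.

2. An observer blind to behavior will count remaining somatostatin cells and assess spread beyond the dentate gyrus. Exclusion criteria will be set before unblinding, so that outcomes cannot influence them.

3. Freezing will be scored with one motion threshold and minimum bout length for all animals. Each mouse will contribute one value for the full test, because the animal is the experimental unit.

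4. We will compare pre-shock movement, pre-shock freezing and shock reactivity between groups, since altered activity or sensitivity could change freezing independently of memory.

5. We will confirm that control mice freeze more at test than before their first shock, which shows that conditioning worked.

6. The primary analysis will be a two-sided Welch's t-test on test freezing. We will present individual values and the mean difference with its 95% confidence interval, using that interval to judge how large a deficit a null result excludes.

7. Because the cells are missing during acquisition, consolidation and retrieval, conclusions will concern contextual memory as a whole. If ablated mice freeze less, with comparable activity and shock responses, we will report that loss of these cells impairs contextual fear memory.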